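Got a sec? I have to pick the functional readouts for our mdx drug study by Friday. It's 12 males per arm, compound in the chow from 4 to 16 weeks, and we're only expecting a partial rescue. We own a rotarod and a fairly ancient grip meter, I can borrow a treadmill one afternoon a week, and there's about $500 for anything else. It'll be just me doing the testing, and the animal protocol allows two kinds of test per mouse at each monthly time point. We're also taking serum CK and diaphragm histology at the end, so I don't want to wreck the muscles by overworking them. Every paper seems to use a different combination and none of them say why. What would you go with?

I'd go with forelimb grip strength and a four-limb hanging test. They cover peak force and endurance, and neither should do appreciable damage once a month. Rotarod deficits in young mdx are often too small to reveal partial rescue, and treadmill exhaustion can muddy your CK and histology.

1. Check the grip meter with hanging weights of 50 to 200 g before Friday. If it drifts or sticks, spend the $500 on a digital gauge with peak hold.
2. Test at 4 weeks before dosing, then at 8, 12 and 16, at the same time of day. Have someone code the diets to keep you blind.
3. For grip, take five steady pulls a minute apart and average the best three. Report both raw and weight-normalized force.
4. The next day, invert a wire grid about 35 cm above soft bedding. Allow three tries with ten minute rests, stopping if a mouse reaches 600 seconds. Report the best time and time multiplied by weight.
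5. Finish testing several days before collecting blood, since exertion raises CK.

If most mice reach the cap at baseline, switch to the harder two-limb wire hang. I'd only substitute the treadmill if the compound mainly targets fatigue.

With 12 per arm, name grip as your primary outcome beforehand, and add some wild types if possible to show how much of the deficit you recover.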